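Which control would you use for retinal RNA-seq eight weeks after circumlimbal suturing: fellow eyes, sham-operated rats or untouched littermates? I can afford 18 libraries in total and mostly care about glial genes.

Use sham-operated rats, with nine sham and nine hypertensive retinas, each from a different animal. Glia respond to surgery and ocular surface inflammation, so shams come closest to isolating the effect of pressure.

Fellow eyes are the weakest choice for your question, because unilateral hypertension can activate microglia and Müller cells on the other side, hiding the changes you want. Untouched littermates give a clean baseline but confound pressure with surgery. I'd only split the libraries six, six and six if the surgical response itself interests you.

To get the most from those 18 libraries:

1. Make the sham with identical conjunctival passes and a very loose loop, with visible gaps above the conjunctiva, since one that merely lies flat can raise pressure within three to five weeks. Alternatively, remove the thread or leave disconnected segments. Even loose shams can drift up, so measure weekly for all eight weeks.
2. Operate on spare animals and select by predefined pressure history (for shams, say, at least 80% of readings below 20 mmHg) and RNA quality criteria.
3. Collect at one time of day, and balance sex, litter and extraction batch across groups.
4. Aim for 30 to 40 million read pairs each, since glia contribute little of the retina's RNA.

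Freeze the fellow retinas and a few untouched ones anyway for qPCR of your hits. Spare eyes stained for Iba1 and GFAP will help distinguish more glia from more reactive glia.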